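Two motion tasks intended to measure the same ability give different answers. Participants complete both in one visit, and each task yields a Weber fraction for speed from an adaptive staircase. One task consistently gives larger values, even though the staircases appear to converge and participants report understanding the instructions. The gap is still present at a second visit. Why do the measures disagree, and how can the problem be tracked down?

Most likely the tasks offer different cues or make different demands. Detecting a change within ongoing motion, for example, can be harder than comparing separate speeds. Scoring differences come next, but are quickest to check.

1. Refit both datasets at the same d-prime, using the same Weber fraction formula. Two-down and three-down staircases target 71% and 79% correct, and one versus two intervals can shift thresholds by about 1.4 times. If a speed step straddles the other interval's steady speed V, use (end speed − V)/V. People may simply compare end speeds, so scoring the full step can double the threshold.
2. Run a simulated observer through both programs to expose bugs or staircase bias.
3. Match speed, duration, contrast and eccentricity, and jitter duration so distance travelled is unreliable.
4. Swap the remaining differences one at a time in three or four observers, watching which closes the gap.

If only the judgment itself matters, report them as separate measures.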